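Mouse blood stem cells expand in albumin medium despite inhibitors that lower interferon signalling, so a hurried reader calls that signalling dispensable. In a low-inflammation medium, however, the inhibitors impair expansion. Cytokines possibly substitute in the first medium, although albumin might also bind the drugs.

Vinculin invites the same error. This protein stays too tightly shut to form droplets with talin after one internal contact is weakened, because a second contact still fastens it. An unchanged outcome may simply mean that something else suffices.

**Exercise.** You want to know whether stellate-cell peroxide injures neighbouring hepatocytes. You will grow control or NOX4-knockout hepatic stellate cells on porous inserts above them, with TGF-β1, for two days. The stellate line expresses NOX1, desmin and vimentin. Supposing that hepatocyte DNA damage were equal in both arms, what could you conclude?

**Solution.** Only that removing NOX4 was insufficient. One source is gone, but damage does not identify its source, and another could maintain it. NOX1 would act as vinculin's second contact, and you might acquit peroxide without having reduced it.

Stellate cells lacking NOX4 can show no TGF-β-induced H₂O₂ rise yet have greater basal production, sustained by NOX1. The shared subunit p22phox increases while NOX1 expression remains level. This is not seen by all labs, so verify it in your line.

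Measure absolute H₂O₂ rates in both stellate genotypes, with and without TGF-β1, and blot p22phox. If production persists, silence NOX1 with siRNA before assembling the co-culture. Confirm that peroxide has fallen, and only then interpret the damage.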